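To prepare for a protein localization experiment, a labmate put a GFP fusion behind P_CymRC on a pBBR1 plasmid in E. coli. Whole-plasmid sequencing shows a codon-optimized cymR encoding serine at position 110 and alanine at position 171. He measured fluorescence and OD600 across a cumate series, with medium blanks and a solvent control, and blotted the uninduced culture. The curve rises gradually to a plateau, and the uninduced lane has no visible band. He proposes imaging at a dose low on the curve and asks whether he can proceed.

His plan is sound. A reviewer seeing P_CymRC should check which repressor accompanies it, because the usual partner is CymR^AM. That protein's S110G and A171V changes make pBBR1 circuits leakier and harder to titrate, and would be worth reversing if he needed fine control at low expression. His sequence shows serine and alanine at those positions, however. He already has the wild-type residues within the engineered cassette, so no mutagenesis is called for.

He can select the dose in the normal way. He should subtract the medium blank from both readings, divide fluorescence by OD600, and take the lowest concentration that is reproducibly above the solvent control. He should then image cells at that dose and its two neighbors, keeping induction time and exposure fixed and including uninduced cells. The lowest dose that gives a clear pattern is the one to use.

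The empty lane should be reported as showing no detectable fusion, since a trace may still be present. Such a trace does not prevent him from locating the protein in induced cells.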